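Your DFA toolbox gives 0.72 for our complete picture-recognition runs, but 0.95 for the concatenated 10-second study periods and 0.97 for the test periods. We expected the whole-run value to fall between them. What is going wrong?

Probably nothing is wrong with the toolbox. Joining short task periods tends to raise the exponent, so your spliced values are comparable with each other but not with 0.72. DFA measures how fluctuations grow with window length, so the whole-run exponent need not fall between those of its parts.

At a TR of 2 s, each study period holds only five samples, and nearly every DFA window crosses a join. The cause of the rise is uncertain. Splicing disrupts the trial rhythm, which can flatten the whole-run curve. It also shortens the usable scaling range, which may emphasise haemodynamic smoothness.

To check, refit the intact runs over the same windows as the spliced series. Then cut and join a resting run using your task timings. Rest may barely change or fall slightly, so use it as a reference without expecting a similar rise. Without rest data, use phase-randomised copies of your complete runs.

For the task as a whole, report exponents from intact runs, using windows from about 8 samples to a quarter of the run length. Inspect the log-log plot for a bend near the task cycle, and repeat after regressing out the modelled task response.

For study versus test, match segment and total lengths, and fit small windows where both plots are straight. Compare region by region, since similar averages can hide large local differences. Don't demean each piece, because that removes fluctuations you want to measure. Treat the result as an index of short-scale structure, which cannot establish long-range memory within ten seconds. You can also compare activation or residual variance, allowing for haemodynamic lag.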